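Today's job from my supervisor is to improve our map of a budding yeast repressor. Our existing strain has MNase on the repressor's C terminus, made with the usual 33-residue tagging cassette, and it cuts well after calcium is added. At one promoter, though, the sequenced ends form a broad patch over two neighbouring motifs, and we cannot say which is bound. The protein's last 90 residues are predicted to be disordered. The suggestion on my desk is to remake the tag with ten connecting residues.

I will keep the 33-residue linker and try MNase on the N terminus. With 90 flexible residues already in the tether, removing 23 is unlikely to tighten anything. Where a terminus is held away from DNA, such trimming can even eliminate cutting. The position and flexibility of the tagged end seem to matter more, and swapping ends can change which flank is cut. Only a few factors support this, so I will confirm calcium-dependent cleavage and compare both fusions at isolated motifs. Any ten-residue version will run beside the original.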